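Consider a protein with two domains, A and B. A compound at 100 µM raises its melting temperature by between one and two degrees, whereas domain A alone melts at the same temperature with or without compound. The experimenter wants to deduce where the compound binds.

The shift is small for so much compound. Independent sites on the folded protein contribute stabilization RT × Σ ln(1 + C/Kd), with C the free concentration. Many weak contacts on B can therefore equal one pocket, and deleting B removes either. Hence, measure nonspecific effects with 100 µM CHAPS detergent on each construct. Matching shifts leave the site unproven.

Binding to unfolded protein contributes negatively, and detergent findings are mixed, so check sign and size yourself.

Finally, one site's occupancy, C/(Kd + C), plateaus. Require independently measured saturation with plausible stoichiometry before assigning B.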